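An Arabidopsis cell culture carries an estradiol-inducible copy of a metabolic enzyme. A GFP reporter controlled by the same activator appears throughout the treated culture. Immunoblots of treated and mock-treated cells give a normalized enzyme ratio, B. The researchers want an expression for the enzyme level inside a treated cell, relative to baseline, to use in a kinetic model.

An extract adds together the protein from all its cells, erasing any record of which cells supplied it. Suppose there are N similarly sized cells, each starting with an amount p. After treatment, a fraction f holds Rp and the remainder holds rp. The blot therefore measures

B = [NfRp + N(1 − f)rp]/(Np) = fR + (1 − f)r.

Rearranging gives R = [B − (1 − f)r]/f, or R = 1 + (B − 1)/f if the remainder is unchanged. Thus B = 3 could mean threefold everywhere or elevenfold in a fifth of the cells. Further blots cannot distinguish these cases. Neither can GFP, which may be made and degraded differently from the enzyme.

To obtain f, immunostain the enzyme in matched treated and mock cultures, locating every cell with a nuclear dye. If the entire distribution moves together, use B. Otherwise, count the fraction exceeding a mock-derived threshold, calculate R, and model each population before averaging outputs. Unnoticed weak induction in the remainder inflates R.

The algebra is general, but evidence for such patchiness is narrow, so check each line.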